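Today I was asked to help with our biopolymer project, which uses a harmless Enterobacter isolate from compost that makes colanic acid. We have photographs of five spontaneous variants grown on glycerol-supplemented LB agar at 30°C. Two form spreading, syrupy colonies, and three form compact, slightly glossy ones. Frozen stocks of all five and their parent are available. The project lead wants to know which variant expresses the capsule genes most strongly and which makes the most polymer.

The customary shortcut is to pick the syrupy colonies, but sliminess can mainly reflect how much polymer is shed. A compact variant that keeps it anchored could have much higher expression. For now, I must report both rankings as undetermined.

1. I will grow all six strains in broth matching the plates' medium and temperature, sampling exponential and stationary phases because the order can change.

2. Before harvesting, I will spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. Cloudy liquid may hold the very cells I want, so I must keep it. To exclude viscosity, I will check that resistance survives dilution and that added parent cells pellet normally.

3. I will rank expression by RT-qPCR of wza, with rprA as a second Rcs readout, normalizing to 16S rRNA and then to the parent. The primers need validating for this isolate.

4. For total polymer, I will boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. I will assay fucose against standards with sulfuric acid and cysteine, reading near 400 nm.

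5. For shed polymer, I will spin an unboiled aliquot at 15,000 × g for 30 minutes and process only the clear top zone. I will avoid filters, which can retain free polymer. Cell-free fucose divided by total fucose gives the shed fraction, and the rest is cell-associated.

6. I will confirm that deleting wcaJ or rcsB removes both mucoidy and any resistance to pelleting.

The evidence behind this concern is thin, comes from E. coli, and relates broth measurements to agar appearance. My measurements will have to show whether it holds in our isolate. I cannot assume that the compact variants will come out on top either.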